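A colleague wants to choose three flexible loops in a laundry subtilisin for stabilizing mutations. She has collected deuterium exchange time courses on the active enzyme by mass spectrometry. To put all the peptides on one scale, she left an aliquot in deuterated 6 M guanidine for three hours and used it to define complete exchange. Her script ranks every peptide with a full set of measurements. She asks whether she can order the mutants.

Check what the ranking omitted first. A protease can digest itself even in guanidine, removing peptides with its target residues from the control and potentially your best loop from the ranking. Remake the control in two tubes, saturating one with active-site inhibitor and confirming inhibition before denaturation. Normalize vulnerable peptides against that tube. Give the other only solvent, since covalent inhibition can conceal the catalytic peptide. Evidence for this problem comes from one other enzyme, so compare both tubes with the undeuterated map, look for peptides rescued by inhibitor, and then rank again.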